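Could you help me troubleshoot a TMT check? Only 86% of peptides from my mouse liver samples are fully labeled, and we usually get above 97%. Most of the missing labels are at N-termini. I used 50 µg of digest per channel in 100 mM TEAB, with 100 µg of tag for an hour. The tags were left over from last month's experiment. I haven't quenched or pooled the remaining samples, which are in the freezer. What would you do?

I'd relabel with fresh TMT, since the leftover tags have probably partly hydrolyzed. Your 2:1 ratio leaves little margin for that, and unquenched samples should recover well.

First, spot a little of each on pH paper. Residual acid is the next suspect, although low pH usually affects lysines more than N-termini. If it's below 8, adjust to about 8.5 with TEAB. Then add 100 to 200 µg of fresh tag in anhydrous acetonitrile, keeping each sample's original channel, and leave for an hour at room temperature.

Recheck a small aliquot, and once you're above 97%, quench with 0.3% hydroxylamine for 15 minutes and pool. If labeling stays low, suspect competing amines such as Tris, then desalt and relabel. Store future leftovers dried, with desiccant, at minus 80 °C, and warm them before opening.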